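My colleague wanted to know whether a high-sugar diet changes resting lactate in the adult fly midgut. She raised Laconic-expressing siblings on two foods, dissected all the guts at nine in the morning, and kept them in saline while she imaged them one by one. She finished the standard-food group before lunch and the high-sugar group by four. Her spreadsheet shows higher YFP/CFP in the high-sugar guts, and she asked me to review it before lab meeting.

Keeping the tissue alive is the customary choice, but here it confounds diet with hours spent in saline. The higher ratio suggests less lactate, which waiting alone could produce.

I would try fixing at collection. In adult mushroom bodies, resting Laconic differences remain visible after brief cold fixation. Evidence is sparse and does not extend to gut, so she must first soak fresh guts in 40 mM lactate or PBS, fix them, and confirm that lactate lowers the ratio well beyond the scatter. If it fails, she should image live with staggered dissections and alternating diets.

If it passes, she should dissect both groups in PBS with matched, short delays and give each gut 30 minutes in ice-cold 4% paraformaldehyde. After rinsing and mounting identically, she can image that day, exciting near 458 nm and unmixing the background, including food autofluorescence. Each fly should contribute one YFP/CFP value per midgut region. An opposite Pyronic shift in separate flies would argue against an optical artifact, although diet need not produce one. Her conclusion should concern relative levels only.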